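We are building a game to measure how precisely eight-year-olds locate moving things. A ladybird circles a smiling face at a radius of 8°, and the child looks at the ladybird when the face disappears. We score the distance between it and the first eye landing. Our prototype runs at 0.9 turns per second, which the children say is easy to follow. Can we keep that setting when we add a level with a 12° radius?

I would slow both levels. Following the ladybird with attention is possible at speeds where an accurate saccade is not. Your levels move at about 45 and 68°/s, where even adults would land roughly a quarter to a third short. Your score would count that as poor localisation.

Pick the smallest acceptable ratio g of saccade amplitude to radius. The highest path speed is then −100 ln[(g − 0.39)/0.56], about 20°/s for 0.85. Divide by the circumference to get 0.4 turns per second at 8° and 0.26 at 12°. Use 0.26 if both levels need the same rate.

These are tentative adult values, so try a resting ladybird and speeds around each limit with your children. Hide it as the saccade begins, to limit adaptation, and save the landings that miss the ring. Plot each child's ratio against path speed, check whether the two radii share a curve, and move the limits accordingly.

For a faster level, have children keep looking at the face and answer by button.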